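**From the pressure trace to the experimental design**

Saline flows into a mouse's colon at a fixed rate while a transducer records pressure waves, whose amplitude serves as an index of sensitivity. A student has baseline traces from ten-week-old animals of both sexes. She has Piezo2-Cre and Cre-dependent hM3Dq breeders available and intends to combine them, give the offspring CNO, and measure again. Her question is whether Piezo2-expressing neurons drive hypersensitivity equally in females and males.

Define each animal's response as D = amplitude after CNO − baseline amplitude. Measuring D requires a dose that activates colonic afferents while sparing breathing.

The cross puts hM3Dq throughout the Piezo2 lineage, so CNO activates far more than colonic neurons. In females, the 1–3 mg/kg that males tolerate is lethal, and dyspnea begins above roughly 0.01 mg/kg. Intrathecal delivery also causes dyspnea, possibly through lung afferents. With no usable window through dose or route, the remaining variable is which cells carry the receptor.

Therefore, use Piezo2-Cre mice lacking the hM3Dq allele. Dilute about 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry into 20 µL of saline. Inject four muscle wall sites along 1 cm of colon, about 3 cm from the anus. Two months later, record baselines, give 2 mg/kg CNO intraperitoneally, monitor breathing, and record within one to two hours.

A near-zero D could reflect failed activation or female biology. To distinguish them, include males as positive controls and confirm mCherry in T13–L2 and L6 ganglia, but not L4. Test the sex-by-treatment interaction. Existing evidence is thin and cannot exclude modest female effects, so report confidence intervals.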